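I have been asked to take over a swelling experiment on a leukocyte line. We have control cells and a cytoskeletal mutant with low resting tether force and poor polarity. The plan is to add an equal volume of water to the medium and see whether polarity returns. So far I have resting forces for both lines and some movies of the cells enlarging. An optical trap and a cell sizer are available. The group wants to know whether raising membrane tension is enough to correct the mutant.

A leukocyte's volume can rise a long way while its tether force stays level, probably because surface folds release area at nearly constant tension. I therefore cannot use swelling, or any rescue it produces, as evidence that tension increased. The mutant's low starting force gives me no reason to expect a larger response.

I will first estimate the demand from A/A₀ = (V/V₀)^(2/3). Half-strength medium can at most roughly double the volume, which requires about 60% more area. Neutrophils carry roughly 100% extra, so my working prediction is an after-to-before force ratio of 1.0.

The essential job is to pull tethers from the same cells before and after dilution, with an isotonic sham alongside. I will measure volume separately, at matching times and preferably on the same coating.

Since I expect no change, I must make that outcome informative. If a 20% tension rise is the smallest that matters, I need enough pairs for the confidence interval to exclude a force rise of about 10%. Inhibiting Arp2/3 in control cells should lower the force and show that my assay is sensitive.

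I will convert forces using T = F²/(8π²κ), with κ the bending rigidity. If κ holds steady, the tension ratio is the force ratio squared. This is apparent tension, which includes attachment to the cortex.

If force stays flat and we still need an increase, I will step through stronger dilutions until it leaves the plateau, checking that the cells remain intact.

Should polarity return without a measured rise, I will consider curvature, shape and osmotic side effects, and use confinement as an independent deformation.

The support for this expectation comes from mild shocks in neutrophil-like cells, with unfolding inferred, and other groups report mixed outcomes. Small or fleeting increases remain possible, so I need to verify the response in both our lines.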